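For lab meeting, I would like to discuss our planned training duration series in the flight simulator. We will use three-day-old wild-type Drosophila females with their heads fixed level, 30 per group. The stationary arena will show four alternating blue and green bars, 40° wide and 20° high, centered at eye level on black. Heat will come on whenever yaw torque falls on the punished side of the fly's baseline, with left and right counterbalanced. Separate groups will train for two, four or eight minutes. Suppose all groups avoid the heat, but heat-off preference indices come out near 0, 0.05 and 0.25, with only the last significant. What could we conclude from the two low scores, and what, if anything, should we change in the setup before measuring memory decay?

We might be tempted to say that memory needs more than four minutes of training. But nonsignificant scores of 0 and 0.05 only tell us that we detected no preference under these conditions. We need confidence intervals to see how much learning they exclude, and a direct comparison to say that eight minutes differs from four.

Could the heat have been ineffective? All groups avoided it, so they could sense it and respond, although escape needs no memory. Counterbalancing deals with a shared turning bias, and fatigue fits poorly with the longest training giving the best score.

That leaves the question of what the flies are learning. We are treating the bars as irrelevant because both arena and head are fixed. Is that justified? For the bars to guide her, something about them would have to differ between heated and safe periods. Yet the same blue and green bars stay in the same places whichever way she tries to turn. Only her own torque predicts the heat, so the task is to learn about that action. The color, size and height of the bars carry no information about punishment, and the display is identical for the group that scores 0.25.

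What does differ between groups is the amount of practice, and the scores rise in that order. The simplest reading is that two or four minutes leaves too little lasting preference to detect with 30 flies, although weak memory remains possible.

So let's keep the setup as it is and train for eight minutes in the decay experiment. We should test separate flies at each delay, since repeated testing without heat could extinguish the preference and look like forgetting. We can be fairly confident of starting near 0.25, but these data cannot tell us how quickly that score will fall.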